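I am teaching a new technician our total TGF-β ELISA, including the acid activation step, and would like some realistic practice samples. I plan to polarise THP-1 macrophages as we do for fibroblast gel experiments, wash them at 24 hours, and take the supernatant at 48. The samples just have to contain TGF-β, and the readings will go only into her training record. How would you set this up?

The detail that matters is your analyte, since TGF-β is still present in medium conditioned after washout. A late-only harvest can mislead when the aim is to tell subsets apart by gel compaction, where the differences may lie in the first day's medium. A practice ELISA makes no such comparison. Have her clear the supernatant, acidify and neutralise it according to the kit, and assay duplicates beside unconditioned medium, because serum contributes TGF-β too. Take the single harvest at 48 hours as you intended.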